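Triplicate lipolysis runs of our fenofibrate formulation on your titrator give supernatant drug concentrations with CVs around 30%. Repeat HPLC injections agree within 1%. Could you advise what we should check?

The likeliest cause is sample handling, followed by variable precipitation, since fenofibrate readily supersaturates during digestion. Overlay your three NaOH curves first: if they agree within about 10%, digestion is probably fine. Then process three aliquots from one time point. Scatter among those implicates steps 1 and 2, while agreement points to steps 3 to 5.

1. Standardise separation. Sample while stirring, inhibit immediately with 5 mM 4-bromophenylboronic acid and spin at 37 °C with identical delays and settings, because drug keeps precipitating while tubes wait.
2. Check supernatant collection. Traces of oil or pellet carry a lot of drug, so draw from the middle with a needle and dilute immediately, about tenfold, in acetonitrile. Avoid filters, which can adsorb it.
3. Look for variable crystallisation. Check the formulation for crystals, and solvent-rinse the vessel, electrode and stirrer as their materials allow to remove seeds.
4. Verify the dose. Mix the formulation, add it by weight and assay an unspun sample from each run.
5. If the curves differ, use fresh pancreatin extract from one lot, recalibrate the electrode, purge burette bubbles and fix the stirring speed.

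Assay the pellet and any oil too, aiming for 90 to 110% recovery. If recovery is good and scatter persists, try half the drug loading. Tight results there suggest that nucleation itself varies, so run five or six replicates and report precipitation onset alongside concentration.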